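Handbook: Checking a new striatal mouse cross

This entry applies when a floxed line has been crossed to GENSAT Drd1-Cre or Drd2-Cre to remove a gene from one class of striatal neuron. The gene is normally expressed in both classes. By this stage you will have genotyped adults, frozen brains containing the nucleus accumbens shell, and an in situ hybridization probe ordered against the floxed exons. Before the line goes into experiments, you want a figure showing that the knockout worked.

1. Measure both D1 and D2 neurons against the same cell type in Cre-negative animals. GENSAT Drd1-Cre can remove a floxed gene's mRNA from most shell D2 neurons too, so neighboring cells cannot serve as the normal reference. Adult D1/D2 co-expression is only around 5%, but that sets no limit on loss, because recombination at any age is permanent. Drd2-Cre can be selective where Drd1-Cre is not, but check either one.

2. Include germline-null tissue if available. A probe aimed at the deleted exons can still score about a fifth of null cells positive when one dot counts, making complete deletion look partial. Without a null, report that this background is unknown.

3. Process all genotypes together, co-labeling Drd1 and Drd2, so that staining differences do not pass for deletion.

4. Get the probe's actual boundaries. With a short deletion, it may reach into retained exons and detect truncated transcripts. Test for these by RT-PCR across the deletion.

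5. Set intensity and dot-count thresholds on control and null tissue, then score blind. This keeps your expectations out of the counts.

6. For each cell type, calculate retention from the positive fractions as (conditional − null) / (control − null). This removes background and scales the remainder to normal. Selective deletion gives nearly zero in targeted cells and nearly 100% in the others.

7. If both types lose signal, do not assign a phenotype to D1 cells alone. A normal D2 knockout argues that D2 loss is insufficient, but combined loss could still be required. Test this with deletion restricted to adult D1 cells, validated the same way.

8. Repeat for each allele, founder line and region, because the evidence covers only one gene's mRNA in one region. Developmental recombination is a hypothesis, and indirect downregulation in D2 cells is also possible.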